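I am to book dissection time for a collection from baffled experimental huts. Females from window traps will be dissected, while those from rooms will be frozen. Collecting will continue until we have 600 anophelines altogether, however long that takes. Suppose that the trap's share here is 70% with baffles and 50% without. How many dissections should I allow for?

I'm turning a percentage into a count, which goes wrong if its base changes unnoticed. Baffles can leave fewer mosquitoes in the room, possibly by impeding entry, so a larger share needn't mean more trapped each night. Labs disagree about this, and anyone claiming better nightly capture should check the counts.

But could it change my booking? Our stopping rule fixes the base at 600. If baffles reduce entry, we will take more nights to get there, and there is no deadline. Whether the share reflects fuller traps or emptier rooms, seven in ten specimens will come to the microscope. I'll use the baffled percentage as it stands and book about 420 dissections.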